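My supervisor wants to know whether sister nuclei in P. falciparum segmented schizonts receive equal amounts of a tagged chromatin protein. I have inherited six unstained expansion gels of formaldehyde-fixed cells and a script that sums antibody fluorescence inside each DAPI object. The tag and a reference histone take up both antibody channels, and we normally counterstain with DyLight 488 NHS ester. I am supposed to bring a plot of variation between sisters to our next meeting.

My plot will only be as good as the nuclear masks. If DAPI thresholding joins two sisters, the script will report one nucleus with roughly double the protein, and I could mistake that for unequal inheritance.

The counterstain can supply the missing borders, provided I choose its diluent properly. Made up in PBS alone, it favours dense organelles, even in a blocked gel. Made up with bovine serum albumin (BSA), it draws the nuclear envelope as well as the parasite and red cell membranes.

So after the primaries, I'll stain for 2.5 hours with 10 µg/mL ester in 3% BSA/PBS, including DAPI and secondaries. Once the gels are washed, re-expanded and imaged, I'll calculate DAPI minus ester and threshold it automatically. I'll review the masks for joined or fragmented nuclei, then sum the original antibody signal within them.

How much this helps hasn't been measured, so one gel goes to comparing diluents first. I'll watch especially for subtraction eating into nuclei, since that would also distort my totals.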